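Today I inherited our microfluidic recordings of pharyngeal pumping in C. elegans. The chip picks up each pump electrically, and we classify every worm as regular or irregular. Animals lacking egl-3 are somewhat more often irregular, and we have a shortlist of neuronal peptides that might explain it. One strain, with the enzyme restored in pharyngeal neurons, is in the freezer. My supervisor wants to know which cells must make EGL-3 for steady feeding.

Recording the frozen strain will not answer that. A convertase passes through the secretory pathway and might reach precursors after release, so rescue could come from cells that normally contribute nothing. In insulin-dependent dauer formation, gut expression can do as well as neuronal expression or better. That rests on little evidence, though, and labs working on other traits see rescue confined to certain neurons, for unknown reasons. I must find out how pumping behaves.

First, I will strengthen the mild phenotype by removing a redundant ligand, since losing the enzyme may eliminate opposing signals together.

Second, I will map enzyme and peptides separately, with reporters that keep their genomic context.

Third, I will express EGL-3 in the peptide-producing cells, other neurons, intestine and body-wall muscle, which normally lacks it. Any of these might rescue, so non-transgenic siblings will be my negative controls.

Fourth, I will calculate (M − T)/(M − B), where M, T and B are the irregular fractions in double mutants, transgenics and the ligand mutant. I cannot rank tissues until I have compared expression levels.

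Fifth, I will check my promoters with something cell-bound, such as the relevant receptor in its own mutant. If that rescues from everywhere, I should suspect leaky expression.

Sixth, if a distant tissue works, I will delete the candidate peptides to see whether rescue depends on them. I will also blot tagged precursor from rescued worms beside enzyme-null and uncleavable controls. Disulfide-linked products need reducing and non-reducing gels, because a terminal tag on a reducing gel can hide a failed distal cut. Even then, cleavage outside cells would remain an inference.

Seventh, I will remove endogenous egl-3 from each tissue and repeat the rescue at single copy, since overexpression could mislead me. Removal is what answers my supervisor's question, so I will start building those strains now.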